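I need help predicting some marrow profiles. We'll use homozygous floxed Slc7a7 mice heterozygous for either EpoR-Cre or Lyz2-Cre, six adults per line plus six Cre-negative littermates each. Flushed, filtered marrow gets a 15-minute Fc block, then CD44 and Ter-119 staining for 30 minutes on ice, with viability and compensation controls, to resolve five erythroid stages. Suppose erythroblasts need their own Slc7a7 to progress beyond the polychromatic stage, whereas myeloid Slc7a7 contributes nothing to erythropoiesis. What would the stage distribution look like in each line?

Let's draw the Ter-119-positive cells on CD44 against forward scatter. As they mature, they shrink and lose CD44, giving us proerythroblasts in I, basophilic cells in II, polychromatic cells in III, orthochromatic cells and reticulocytes in IV, and mature red cells in V.

First we ask whether handling could remove late cells and imitate a block. Ammonium chloride lysis would, but we aren't using it. Flushing brings along some blood, mainly affecting V, and filtering loses some erythroblasts attached to macrophages. Those losses would have to be large and genotype-specific to mislead us, which is unlikely with well-dispersed marrow. Fc block binds CD16/32 without masking either marker. Ter-119 can clump red cells, but ordinary titration and singlet gating handle that. Thirty minutes on ice allows little antigen internalisation and no meaningful maturation. Viability gating removes dying arrested cells, which could soften a pile-up but cannot refill the later gates.

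Then we ask what else the Cre alleles do. The usual EpoR-Cre is a knock-in that replaces one receptor copy and carries GFP. One copy supports essentially normal resting erythropoiesis, and the dim GFP is minor beside these bright stains and avoidable by leaving FITC free. Lyz2-Cre similarly costs one lysozyme copy, with little activity in erythroid cells. Neither allele should create a stage-specific arrest.

So we expect the EpoR-Cre line to shift towards immature cells, with a larger share in III, smaller relative increases in I and II, and depletion of IV and V. The ratio of IV to III should fall clearly. The late gates won't be empty, because cells escaping deletion can mature and circulating red cells contribute to V. The Lyz2-Cre line keeps Slc7a7 in its erythroblasts, so all five stages should look like those of its Cre-negative littermates.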